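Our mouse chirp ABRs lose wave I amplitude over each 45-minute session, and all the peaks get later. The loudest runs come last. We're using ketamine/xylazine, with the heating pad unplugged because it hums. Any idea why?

The mice are almost certainly getting cold. Under ketamine/xylazine, an unheated mouse can lose several degrees in well under 45 minutes, which slows conduction and synaptic transmission and reduces cochlear output. Louder stimuli should give earlier, larger peaks, so the drift is probably hiding some of your real amplitude growth.

Use heat that needs no mains power, such as an isothermal gel pad, or a circulating water pad with the pump outside the booth. A DC homeothermic blanket with its controller outside and its shield grounded also works well. Hold rectal temperature at about 37 °C, warm from injection through recovery, and put a thin cloth under the animal to prevent burns. If you must use the current pad, cover the mouse and reheat between runs, unplugging it only while averaging. Twisting the electrode leads together and routing them away from the cable may remove the hum anyway.

To confirm, record the same 80 dB SPL chirp at the start and every 10 to 15 minutes in a warmed mouse, logging temperature each time. If the drift disappears, you have your answer. The first and last runs of your old sessions won't give this comparison unless their levels match.

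If it persists at a steady temperature, compare the peaks. Lengthening intervals with slow, shallow breathing suggest deep anaesthesia or hypoxia, so give oxygen and review the dose, using ketamine alone for top-ups if your protocol allows. A smaller, later wave I with unchanged intervals suggests that less sound is reaching the cochlea, so check the speaker or ear tube position and look for middle ear fluid. The loud runs themselves are an unlikely cause, since the drift starts before them.

Treat the existing amplitude growth and latency functions cautiously, because level is confounded with cooling and can't be reliably corrected afterwards. From now on, interleaving levels, or at least repeating the first run at the end, will expose any drift.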